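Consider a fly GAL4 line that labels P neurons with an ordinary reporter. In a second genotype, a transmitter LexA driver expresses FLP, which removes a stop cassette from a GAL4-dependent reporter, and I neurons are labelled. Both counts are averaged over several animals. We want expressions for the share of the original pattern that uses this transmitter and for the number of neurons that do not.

The customary expressions, I/P and P − I, assume nesting that nobody has verified. The second genotype labels S cells inside the counted pattern and X outside, so I = S + X. Thus I/P overstates S/P by X/P, and P − I understates P − S by X. Limited evidence suggests X can be large, and even I < P cannot exclude it.

To force X to zero, stain the parent genotype and count D, the reporter cells carrying the transmitter marker. Use D/P and P − D within each animal. Otherwise, report P and I separately.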